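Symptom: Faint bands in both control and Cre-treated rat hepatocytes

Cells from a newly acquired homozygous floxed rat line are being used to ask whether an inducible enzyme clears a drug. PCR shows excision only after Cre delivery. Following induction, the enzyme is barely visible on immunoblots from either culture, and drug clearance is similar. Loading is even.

**Possible cause:** Such results can arise when an insertion cripples the gene before Cre arrives, which excision PCR cannot reveal. In mice, limited evidence indicates that floxed Atf4 MGI:4360510 is already null because its cassette disrupts the first splice donor.

**Action:** Sequence your insertion junctions for splice-site damage. Induce wild-type and Cre-negative homozygous hepatocytes together, then divide the homozygote's background-subtracted, loading-normalized signal by the wild type's.

**Interpretation:** A ratio near zero means you need another allele. Partial expression demands wild-type controls throughout. Blank wild types point to induction or detection trouble.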